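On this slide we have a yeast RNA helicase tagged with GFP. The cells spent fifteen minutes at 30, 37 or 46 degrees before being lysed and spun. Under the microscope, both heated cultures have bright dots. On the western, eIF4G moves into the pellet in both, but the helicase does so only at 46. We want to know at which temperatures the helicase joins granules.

Think about what each measurement demands. To make a dot, a protein has to gather inside the cell. To make a pellet band, it must also hang on through bead beating, dilution and centrifugation. After mild heat it may let go, and we mistake a weaker grip for a failure to arrive. And eIF4G can vouch only for itself.

So we secure things before opening the cells. Right after stress, take half of each culture, add formaldehyde to one percent, and leave it on ice for one hour. Stop the reaction with 0.1 molar glycine. Wash, fractionate just as you did the untreated half, and reverse the crosslinks in sample buffer for twenty minutes at 95 degrees.

Now divide pellet signal by supernatant signal. Does the fixed 37-degree sample exceed the fixed 30-degree sample, while a cytosolic enzyme like Pyk1 stays soluble? Then the helicase was probably recruited and later lost. I say probably because support for this explanation is still slim. And to learn whether those dots are stress granules, check marker colocalization at each temperature.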